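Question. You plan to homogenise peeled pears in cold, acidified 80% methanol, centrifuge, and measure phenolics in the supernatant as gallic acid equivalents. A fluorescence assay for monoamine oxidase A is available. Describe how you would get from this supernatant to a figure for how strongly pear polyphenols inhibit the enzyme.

Model answer. The enzyme responds to a whole mixture, but the figure is to describe one ingredient. Any other contributor will be credited to that ingredient, and a solvent blank cannot subtract something that came with the sample. Analysts extracting drugs into detergent face this when high salt leaves a watery layer beneath the detergent: after decanting, both are counted as extract, and its volume is overstated.

Here the possible extra is protein. Clarified acidified-methanol extracts of apple flesh retain substantial thaumatin-like protein, and the isolated protein fraction inhibits monoamine oxidase A. If pear behaves similarly, its polyphenols would receive too much credit. That is a suspicion, which I would test.

I would run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE and stain with Coomassie. Apple gives a clear band near 33 kDa, but I would inspect the entire lane. If protein appeared, I would separate it by non-denaturing gel filtration, collecting beyond one column volume because polyphenols stick to the resin. After confirming that the polyphenol pools lacked protein bands, I would remeasure their phenolics and assay them alongside the crude extract and protein fraction, using matched buffer blanks.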